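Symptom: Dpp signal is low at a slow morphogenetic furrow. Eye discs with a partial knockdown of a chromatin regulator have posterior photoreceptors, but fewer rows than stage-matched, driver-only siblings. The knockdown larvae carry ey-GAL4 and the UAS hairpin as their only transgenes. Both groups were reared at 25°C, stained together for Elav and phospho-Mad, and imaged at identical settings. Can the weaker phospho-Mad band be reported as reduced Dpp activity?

Yes. Extra genotypes are needed when a reporter such as dpp-lacZ has been crossed in, because it can worsen a partial knockdown while leaving controls normal. These larvae carry only the driver and hairpin, and both readouts come from antibodies against endogenous proteins, so that concern does not apply.

Proceed with the usual comparison. Measure background-subtracted phospho-Mad in equivalent regions, treating each animal as one replicate. Report impaired furrow progression with reduced Dpp activity, and confirm that it is specific to the gene with a second hairpin and a rescue transgene.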